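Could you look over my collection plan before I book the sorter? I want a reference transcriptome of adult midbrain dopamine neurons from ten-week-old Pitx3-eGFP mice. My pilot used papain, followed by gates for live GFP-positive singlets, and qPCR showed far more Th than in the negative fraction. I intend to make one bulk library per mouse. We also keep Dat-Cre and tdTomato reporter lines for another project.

Cross in those lines and collect live, nucleated singlets that are both green and red.

Pitx3-eGFP also labels mostly medial neurons low in Dat (Slc6a3), and roughly half of these are non-dopaminergic. Dat-low cells can go from a tenth of labelled cells in tissue to over half after sorting, so a quarter of your pool could be the wrong neurons. Your Th enrichment would still look excellent.

Dat-Cre largely spares these cells, but validate the combined gate. Count both reporters, TH and Slc6a3 in age-matched sections spanning the midbrain, midline included. Then examine a sorted aliquot cell by cell, looking for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. Those markers do not disqualify Th-positive cells.

For each group, calculate relative recovery as [s/(1−s)]/[t/(1−t)], where s is its sorted fraction and t its tissue fraction. A value of one means proportional recovery. Evidence on the size of the skew is limited, so rely on your own counts.

Finally, state that your reference omits Th-positive, Dat-low subtypes.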